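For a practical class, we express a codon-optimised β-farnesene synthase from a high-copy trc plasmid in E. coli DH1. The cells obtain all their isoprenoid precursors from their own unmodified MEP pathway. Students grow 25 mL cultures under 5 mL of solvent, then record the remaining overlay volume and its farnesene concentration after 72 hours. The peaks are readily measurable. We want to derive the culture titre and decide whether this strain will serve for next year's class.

Farnesene leaves the cells and collects in the solvent, so captured mass equals concentration C times remaining overlay volume V. The titre is therefore C × V/(25 mL).

That figure can be held down when an introduced mevalonate pathway outruns the synthase and accumulated FPP inhibits mevalonate kinase. Moving the synthase to T7 in a DE3 host addresses that situation. These cells use only native MEP metabolism, with a modest FPP supply and no mevalonate kinase to inhibit. Keep the trc strain for the class and calculate titres as usual.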